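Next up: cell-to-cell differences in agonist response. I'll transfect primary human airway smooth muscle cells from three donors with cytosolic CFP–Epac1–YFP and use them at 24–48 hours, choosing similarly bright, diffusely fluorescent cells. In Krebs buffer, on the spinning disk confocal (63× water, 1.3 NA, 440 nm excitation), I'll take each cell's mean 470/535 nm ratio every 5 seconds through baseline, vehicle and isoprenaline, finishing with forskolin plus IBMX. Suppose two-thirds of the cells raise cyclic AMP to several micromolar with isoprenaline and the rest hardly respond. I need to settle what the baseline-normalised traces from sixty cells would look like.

The direction of the signal follows from the sensor. Cyclic AMP binding opens Epac1 and reduces energy transfer, so CFP emission rises, YFP emission falls and the 470/535 ratio increases. Sensors of this family are half-activated at roughly a few to a few tens of micromolar, depending on the construct, so several micromolar should give a clear but probably submaximal change.

One concern is that a thin confocal slice might supply too few photons. To hide the responders, noise would have to approach their ratio change, roughly 5–15%. However, each measurement averages thousands of pixels through a high-aperture objective. Even 100,000 detected photons per channel would give shot noise of only about 0.5% in the ratio, and each plateau spans many frames. Ratioing a diffuse probe also largely cancels changes in thickness and focus, so sectioning should not obscure the response.

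Unequal bleaching of the two fluorophores could also move the ratio. At one exposure every 5 seconds with modest illumination, this should be a slow drift, visible during baseline and vehicle and easily distinguished from a rise timed to drug addition.

The sixty traces should therefore sit near 1.00 through baseline and vehicle, then separate. About forty should rise over tens of seconds to a couple of minutes, reaching roughly 1.05–1.15 and then holding or sagging as phosphodiesterases and desensitisation act. About twenty should remain within a percent or two of baseline. Forskolin plus IBMX should lift both groups to a plateau of roughly 1.15–1.30, with the largest further step in the previously silent cells, confirming that their sensor works. Exact amplitudes depend on the construct and optics, but the two-to-one split should be visible, especially with each response expressed as a fraction of that cell's final rise.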